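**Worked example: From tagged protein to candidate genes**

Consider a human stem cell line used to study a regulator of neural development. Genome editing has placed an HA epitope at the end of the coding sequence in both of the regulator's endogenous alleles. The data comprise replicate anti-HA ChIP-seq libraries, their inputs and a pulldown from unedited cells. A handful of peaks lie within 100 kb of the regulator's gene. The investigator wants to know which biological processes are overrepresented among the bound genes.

The way a tag was introduced determines whether the surrounding locus needs special handling. When a tagged gene is added on a BAC or fosmid, its flanking DNA comes with it. Reads from all copies accumulate at one reference location, and inflated background can survive both input subtraction and an untagged control. In that design, the clone's interval is excluded and individual peaks are recovered only on independent evidence.

Here, the epitope was written into the existing alleles. Edited and unedited cells therefore contain equal amounts of the surrounding DNA, and there is no clone interval to remove. Discarding the local peaks would merely risk losing real sites, which often occur in groups.

The analysis proceeds conventionally. Call each replicate against its input, eliminate regions enriched in the unedited pulldown, and retain the sites on which replicates agree. Examine summits for a shared motif as a general quality check. Finally, connect all accepted peaks to genes, including those near the regulator, and test functional categories against a suitable background, allowing for the tendency of larger regulatory regions to collect more peaks.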